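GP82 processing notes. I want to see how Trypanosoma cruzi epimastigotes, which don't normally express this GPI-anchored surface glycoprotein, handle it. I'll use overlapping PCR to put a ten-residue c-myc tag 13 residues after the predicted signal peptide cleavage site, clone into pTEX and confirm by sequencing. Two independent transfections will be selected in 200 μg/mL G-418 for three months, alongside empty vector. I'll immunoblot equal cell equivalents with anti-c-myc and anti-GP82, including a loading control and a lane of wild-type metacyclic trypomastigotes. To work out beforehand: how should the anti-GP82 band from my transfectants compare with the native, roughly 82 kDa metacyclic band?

Consider what a new GP82 chain meets in an epimastigote. Its signal peptide directs it into the endoplasmic reticulum and is cut off, it receives N-linked glycans, and its C-terminal signal is exchanged for a GPI anchor. Epimastigotes do all this routinely for their own surface proteins. They normally lack GP82 largely because its mRNA is unstable at that stage, which expression with pTEX's flanking sequences should bypass.

The tag could matter if it blocked cleavage or folding. However, signal peptidase mainly reads the residues immediately around its site, and yours is 13 residues downstream, far from the anchor signal. A short, hydrophilic insert near the mature N-terminus is unlikely to disturb either step, and it adds only about 1.2 kDa. Stage differences in glycan trimming might contribute a similarly small shift.

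The cells also spend three months under selection, and whenever a culture becomes crowded and starved, some may turn into metacyclics and make native GP82. These should be a small minority in a log-phase harvest. Your empty-vector lane will reveal that background, and anti-c-myc will identify the introduced protein. Brief, cold washes with protease inhibitors at lysis leave little opportunity for further change.

You should see an anti-GP82 band at about 82 kDa, comigrating with the metacyclic band or sitting barely above it. Anti-c-myc should detect the same band in both transfectants, with little or no signal from either antibody in empty-vector cells. Intensity may differ from the native band. Matching mobility would support similar processing, although showing surface delivery would require staining intact cells.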